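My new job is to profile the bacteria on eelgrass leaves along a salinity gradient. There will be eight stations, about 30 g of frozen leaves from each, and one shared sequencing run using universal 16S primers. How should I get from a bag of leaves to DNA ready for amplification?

I want what sits outside a tissue, yet my detector also responds to what lies inside. Any collection method that breaks the boundary mixes the two. Eelgrass chloroplasts carry 16S genes, so scraping or grinding could spend my reads on the plant and hide scarce bacteria.

On some seaweeds, even frozen ones, washing gives fewer chloroplast reads than swabbing, probably because fewer host cells rupture. For a flowering plant, that is only a lead.

I will therefore test swabs against washes on triplicate 2 g portions. Washes get two hours of shaking at 25 °C in phosphate-buffered saline with 1% detergent–enzyme remover (BFR Peroxyvir), then 15 minutes at 300 × g to drop debris. The supernatant gets 10 minutes at 10,000 × g. I will extract with bead-free GeneJET, since bead kits can increase chloroplast carryover, and amplify dilutions to check for inhibition, which outweighs yield in kelp. Washing wins if it gives a smaller chloroplast fraction with consistent replicates.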